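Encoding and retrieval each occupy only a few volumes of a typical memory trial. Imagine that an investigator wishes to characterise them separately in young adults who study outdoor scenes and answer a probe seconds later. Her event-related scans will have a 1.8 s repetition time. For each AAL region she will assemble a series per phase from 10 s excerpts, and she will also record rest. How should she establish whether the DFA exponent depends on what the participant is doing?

Compare each assembled series only with data that have been segmented in the same way. In visual working-memory fMRI, joining phase-locked excerpts generally produces a higher exponent than the intact task run, whereas cutting and shuffling rest lowers its exponent slightly. Most of the task-rest gap consequently disappears. The cause of the rise is unknown, but a difference between spliced and intact series cannot be credited to cognition.

Begin with about sixty excerpts per phase, joined in order. Form an equally long baseline from nonoverlapping 10 s resting excerpts in random order. Apply DFA with quadratic detrending, laying windows from both ends. Average the fluctuation function across sessions for every region and condition, and obtain all log-log slopes from the same small scales.

Series treated alike still distinguish conditions: encoding lies slightly below retrieval overall, and local effects can greatly exceed global ones. The investigator should model the conditions with regions as random effects, plot the regional profiles, and report how encoding, retrieval and shuffled rest differ, without claiming altered fractal dynamics.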